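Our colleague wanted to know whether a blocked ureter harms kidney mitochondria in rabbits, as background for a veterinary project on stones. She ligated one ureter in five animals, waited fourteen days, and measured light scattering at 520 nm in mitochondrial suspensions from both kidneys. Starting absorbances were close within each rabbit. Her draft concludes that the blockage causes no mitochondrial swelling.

That conclusion needs sham-operated rabbits, because two swollen preparations would also read alike. The draining kidney carries extra filtration and shares the injured animal's circulation. In mice, its mitochondria can be markedly impaired by two weeks, and rabbits need their own check. She should repeat the experiment with time-matched shams, prepare all three kidney groups together at equal protein concentration, and compare each side's absolute absorbance with sham, giving confidence intervals. Her present data show no detected difference between sides and leave open that both were affected.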